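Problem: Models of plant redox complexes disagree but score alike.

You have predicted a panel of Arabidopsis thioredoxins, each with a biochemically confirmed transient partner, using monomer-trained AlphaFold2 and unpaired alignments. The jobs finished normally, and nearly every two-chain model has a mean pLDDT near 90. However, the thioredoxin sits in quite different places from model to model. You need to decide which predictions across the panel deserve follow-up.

Cause: Mean pLDDT chiefly reports folding, and two well-folded chains can be docked wrongly. With this protocol, such chains often make little contact.

Fix: Rescore the panel by the energy between the chains. First remove clashes with Rosetta FastRelax, tethering backbone and side chains to their input coordinates with ramping disabled. Enable -ex1, -ex2, input side chains, hydrogen optimisation and His/Asn/Gln flips. Then calculate cross-interface binding energy with InterfaceAnalyzer and REF15. Models scoring about −16 Rosetta units or lower are probably correct.

If the scores conflict: Retain a model with good energy and mediocre confidence. Interface pLDDT and pTM are less able to distinguish medium-accuracy poses from wrong ones, although values above about 84 and 0.8, respectively, strengthen the case.

Verify: Reports on this fix are mixed. Model related redox complexes of known structure, see whether energy outperforms confidence, and refit the cutoff, particularly if your interfaces are small. Energy should also outperform interface area once contact-free models are excluded. A failing score does not show that the proteins cannot bind.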